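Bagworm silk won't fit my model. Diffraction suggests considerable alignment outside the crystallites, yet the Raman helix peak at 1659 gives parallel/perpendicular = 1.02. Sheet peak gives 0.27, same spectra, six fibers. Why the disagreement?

The two results needn't conflict, because aligned helices can still give a ratio near one at 1659. Your sheet ratio shows that the polarization optics work. I would consider these causes, in order:

1. The peak mixes conformations. Axial α-helices favor parallel polarization, while 3₁-helices and other extended chains favor perpendicular, so they can cancel. Disordered chains and turns overlap here too. To test this, fit 1150 to 1750 cm⁻¹ and compare the helical bands near 1266, 1416 and 1241. Clear polarization at both 1266 and 1416 indicates aligned helices, probably of both types, whereas 1241 alone could be sheet. Treat the helices as random only if all are isotropic. Also check for α-helical polyalanine near 525, though its absence doesn't exclude 3₁-helices.

2. Processing has flattened the ratio. The strong sheet band can trade intensity with its neighbor. Refit unnormalized pairs with shared positions and widths, then shift the 1659 center by 2 or 3 cm⁻¹. If the ratio swings, it can't constrain your model.

3. The methods see different populations. Aligned, extended chains outside crystallites may contribute to your Raman sheet peak, leaving only the unoriented remainder at 1659. A Raman sheet fraction well above the diffraction crystallinity would support this.

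For an independent check, use polarized FTIR on a thin fiber or longitudinal section. Aligned α-helices absorb more along the fiber near 1655 and across it near 1545, but mixtures can cancel here too, so include 1265. If the assignment remains unclear, alanine and glycine shifts in solid-state carbon-13 NMR help distinguish the two helix types and sheet.

Meanwhile, use diffraction for noncrystalline orientation, and don't enter 1.02 as zero alignment. These Raman ratios can't give helix proportions and alignment independently.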